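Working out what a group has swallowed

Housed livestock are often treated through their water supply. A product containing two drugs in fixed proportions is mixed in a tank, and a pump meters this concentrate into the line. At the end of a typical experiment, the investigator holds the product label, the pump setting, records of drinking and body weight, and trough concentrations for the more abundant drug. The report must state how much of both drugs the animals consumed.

The label describes the contents of the bottle. On the way to the trough, the less soluble ingredient may be left behind, probably by precipitation. Trimethoprim can fall to around 5% of its target while its partner, sulfadimethoxine, is close to full strength. Scaling one from the other then overstates the dose more than tenfold. Neither an organic diluent nor a fresh, even-looking concentrate rules this out, since deposits may appear only later.

Measure every ingredient where the animals drink. Sample several troughs and the tank before each renewal and about 1, 4, 8 and 12 hours afterwards. Divide each result by its target. If both drugs start low, the lines are probably still filling, but if one stays low, it is being lost selectively.

To obtain a drug's daily dose, multiply its own trough concentration (mg/L) by intake (L/kg) for each interval and add the products. Enter an unmeasured drug as "not determined", footnoting its nominal dose and warning that delivery may have been far lower. Little is known about how losses vary between installations, so each needs its own measurements.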